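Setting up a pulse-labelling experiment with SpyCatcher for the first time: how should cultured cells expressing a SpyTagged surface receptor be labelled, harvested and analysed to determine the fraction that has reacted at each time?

I'd label live cells, quench with free SpyTag peptide before lysis, and measure the receptor's band shift by Western blot.

1. Seed one well per time point, aiming for 80% confluence. Include no-SpyCatcher and untagged-receptor controls.
2. Add SpyCatcher in HEPES-buffered medium with 1% BSA. Start around 100 nM for the 003 pair or 1 to 5 µM for the original. Label on ice to stop trafficking, accepting slower coupling, or at 37 °C if trafficking is the point.
3. Stop wells at 0, 1, 3, 10, 30 and 60 minutes with three cold PBS washes containing 10 µM peptide. For a chase, label for 5 to 10 minutes, quench, wash and return to warm medium.
4. Lyse in the well with RIPA containing protease inhibitors and 50 µM peptide, so leftover SpyCatcher cannot label intracellular receptor. Check the quench by adding SpyCatcher to an unlabelled well's lysis buffer.
5. Heat in reducing sample buffer at 70 °C for ten minutes, or 37 °C for aggregation-prone multipass receptors.
6. Blot for an epitope away from SpyTag and calculate shifted/(shifted + unshifted) from unsaturated bands.

Intracellular receptor keeps the plateau below 100%, so normalise to a saturating label on ice for the surface fraction. If glycosylation blurs the roughly 15 kDa shift, use PNGase F. Flow cytometry with fluorescent SpyCatcher is better for many samples, again normalised to saturation.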